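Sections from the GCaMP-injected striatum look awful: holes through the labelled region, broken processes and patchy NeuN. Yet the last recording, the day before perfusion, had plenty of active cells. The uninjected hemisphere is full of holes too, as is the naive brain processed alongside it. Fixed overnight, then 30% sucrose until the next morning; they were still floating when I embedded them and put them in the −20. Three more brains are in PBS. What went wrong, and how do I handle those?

This is almost certainly ice crystal damage. Floating brains usually haven't equilibrated with the sucrose, and slow freezing at −20°C lets large crystals grow. The holes in the naive brain point to processing, so there's no reason to blame the virus.

Assuming the other three are fixed, move them into 15% sucrose in PBS at 4°C until they sink, then into 30% until they sink again. Allow about a day for the first step and two or three for the second, using at least ten times the tissue volume. Trimming to a block containing the striatum speeds this up.

Blot off the sucrose, embed in OCT, and freeze in isopentane chilled with dry ice to about −50°C, or in powdered dry ice. Remove the block once it is solid and store it sealed at −80°C. Give it 30 minutes in the cryostat at about −20°C before cutting.

Take one brain, or ideally a spare, through to NeuN staining before freezing the rest. If holes persist, cut the others unfrozen on a vibratome at 50 µm, and review the perfusion if those also look poor. You could go straight to the vibratome if you have one.

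The existing holes can't be repaired. Those sections may still confirm injection placement, but don't use them for cell counts or judging toxicity.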